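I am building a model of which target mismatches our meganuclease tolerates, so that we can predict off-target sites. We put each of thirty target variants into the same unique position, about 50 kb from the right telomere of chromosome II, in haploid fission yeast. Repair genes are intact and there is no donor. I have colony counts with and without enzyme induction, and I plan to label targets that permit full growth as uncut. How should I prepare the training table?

Hold off on those labels, because full growth at this position is compatible with complete cutting. If the chromosome tip is dispensable, a cut cell can lose it and degrade inward, for something like 20 kb, until it reaches a repeat. Recombination with a copy oriented the same way relative to its own telomere provides a new end. The target is gone and nearly every cell may live. Your model would learn that well-cut sequences are safe.

1. Look for essential genes between the insertion and the telomere. If there are none, search inward as far as the first essential gene for repeats shared with chromosome ends. Unique sequence at the insertion does not protect you.

2. Test the perfect target with active and inactive enzyme. During the first hours, run quantitative PCR across it, normalized to an uncut locus. If it is cut efficiently but plates normally, discard the growth labels. This rescue has been mapped at very few sites, so your own check matters.

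3. Map several survivors by PCR at intervals extending tens of kilobases inward, and sequence the junctions, before blaming target mutation.

4. Preferably, rebuild the panel at lys1 or another internal position with essential genes on both sides and no nearby flanking direct repeats. Confirm killing, then record induced divided by uninduced colony-forming units, normalized to a no-site strain. Lower values mean more cutting.

5. If you cannot move the targets, add a marker distal to them. Induce without selecting for it, recover colonies on noninducing medium, and replica-plate. Record the fraction losing the marker minus the uninduced fraction. Confirm loss by PCR, since subtelomeric markers can be silenced, and validate this score against directly measured cutting.

6. Shorten or weaken induction if many targets reach the maximum response.

Train the model only on the validated scores.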